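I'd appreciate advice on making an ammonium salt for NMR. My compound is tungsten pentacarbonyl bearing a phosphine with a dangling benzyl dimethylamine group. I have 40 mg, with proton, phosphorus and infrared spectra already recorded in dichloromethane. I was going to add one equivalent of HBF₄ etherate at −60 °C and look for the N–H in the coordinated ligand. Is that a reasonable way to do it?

Yes, go ahead with HBF₄. The anion becomes a concern when the phosphine sits on silver chloride, since that bond is labile and AgCl precipitation can free phosphorus to take the proton. Such samples call for cold HCl. Your phosphine is on a tungsten carbonyl that exchanges ligands very slowly, and there is no metal halide to precipitate.

Dissolve about 10 mg in degassed CD₂Cl₂, shield it from bright light, and collect proton and phosphorus spectra at −60 °C so that temperature shifts don't confuse the comparison. Add your single equivalent to the cold tube, mix thoroughly, and repeat both measurements. Measure the acid carefully, as an excess brings no benefit.

Expect the N-methyl and benzylic signals to move downfield and a new resonance worth one proton to appear. A ¹H–¹⁵N HSQC will tie that proton to nitrogen if exchange is slow enough. The phosphorus signal should keep its tungsten satellites. Finish with an infrared spectrum, which should show much the same carbonyl pattern as before, and report the product as the tetrafluoroborate salt.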